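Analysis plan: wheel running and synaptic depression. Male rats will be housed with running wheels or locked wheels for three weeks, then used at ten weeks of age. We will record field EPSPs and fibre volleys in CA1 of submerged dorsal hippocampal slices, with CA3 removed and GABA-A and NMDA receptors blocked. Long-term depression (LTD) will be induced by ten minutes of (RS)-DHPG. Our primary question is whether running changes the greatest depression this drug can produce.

The usual analysis compares groups at 100 µM, but the dorsal EC50 for LTD is near 120 µM. That dose yields roughly half the maximum, so a change in sensitivity could pass for a change in capacity.

We will therefore assign separate slices, matched for position and cutting method, to vehicle or 10, 30, 100, 300, 1,000 or 3,000 µM. Input/output curves taken before treatment and 40 minutes after washout will give the gradient of EPSP slope against fibre volley amplitude. LTD (%) will be 100 × (1 − gradient after / gradient before).

For each group we will fit LTD = maximum × C^h / (EC50^h + C^h), where C is concentration and h is free. Extra sum-of-squares F tests will compare maxima and EC50 values separately.

The expected plateau near 1 mM rests on limited evidence, so we will report a maximum only if 1 and 3 mM agree and the fit is well constrained. At those doses, volleys must stay stable and combined mGlu1 and mGlu5 antagonists must prevent LTD.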